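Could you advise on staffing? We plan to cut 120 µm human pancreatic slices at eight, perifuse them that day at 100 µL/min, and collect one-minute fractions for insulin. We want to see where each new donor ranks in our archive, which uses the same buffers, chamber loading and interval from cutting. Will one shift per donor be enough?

The schedule depends on whether you can assay tissue so soon after injuring it. Recently handled cells often underperform, which misleads whenever their output is taken for their undisturbed ability. In pancreatic slices, cutting temporarily blunts the glucose response, probably through stress, so estimating a donor's baseline calls for about 24 hours in well-oxygenated culture.

Your question, though, is a ranking among same-day measurements. Matching their timing is what makes that comparison valid, and resting only the new slices would tend to lift them up the table.

One shift should do. Shake the slices for 60–90 minutes in 3 mM glucose at 37 °C, flush for 90 minutes, and collect that afternoon, at the archive's usual interval.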